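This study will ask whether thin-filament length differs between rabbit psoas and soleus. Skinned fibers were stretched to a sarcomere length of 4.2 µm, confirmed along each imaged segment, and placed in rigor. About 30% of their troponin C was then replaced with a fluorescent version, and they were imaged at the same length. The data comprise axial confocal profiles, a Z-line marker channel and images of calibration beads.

The natural first choice is to fit a uniformly labeled segment on each side of the Z-line, and we will use it.

That model can fail after partial exchange in rigor when thick and thin filaments overlap. Troponin C then tends to favor the I-band, apparently because access is easier, and the dimmer ends could make filaments seem short. Evidence across laboratories is mixed, so anyone exchanging at shorter lengths should check for dimming at the A-band edge.

Here, half a sarcomere measured 2.1 µm during exchange. Subtracting 0.8 µm for half a thick filament leaves 1.3 µm, which exceeds the expected thin-filament lengths of roughly 1.1 to 1.2 µm. There was no overlap to hinder entry, so one density is appropriate.

We will measure the point spread function from the beads, center each profile on the Z-line marker and fit the convolved segments with length, amplitude and background free. After standard residual checks, we will average by muscle within each animal and report the paired difference with its confidence interval.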